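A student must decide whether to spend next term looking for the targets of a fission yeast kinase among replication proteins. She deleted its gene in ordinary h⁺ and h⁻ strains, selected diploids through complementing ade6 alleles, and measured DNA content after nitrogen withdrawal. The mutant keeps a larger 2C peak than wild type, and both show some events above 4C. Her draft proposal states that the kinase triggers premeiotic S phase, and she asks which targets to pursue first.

**1. The usual approach treats a persistent 2C peak as failed replication. Why is that an unsafe basis for choosing targets?**

Meiosis needs both mating types, and her kind of culture contains cells expressing only one. These should remain at 2C whatever the kinase does. Other cells mate or clump, adding high-DNA events. Selecting for ade6 complementation leaves mat1 free to switch, which probably explains the mixture. The affected share is poorly known, and neither colony color nor bulk PCR excludes it.

**2. What experiment should precede the target search?**

She should repeat the comparison in diploids that cannot switch. This requires prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other. Both receive the kinase deletion under a third marker. The cross should also bring together differently colored map3 and mam1 promoter reporters.

She mates the parents on malt extract agar and streaks them the following day on yeast extract agar with both antibiotics. Fresh colonies, taken before crowding induces meiosis, go into minimal sporulation liquid containing nitrogen but lacking amino acids, at OD600 0.025. After overnight growth to 0.3–0.5, she washes three times without nitrogen and starves at 0.5. Matched wild type, mei3Δ (2C arrest) and mei4Δ (replication without sporulation) run alongside.

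**3. What outcome would justify the project?**

Starved cells should first prove largely positive for both reporters, and wild type should form spores within 24 hours without mating. She then excludes clumps, normally keeping about 70–95% of cells, and uses microscopy to distinguish meiosis from septation. A mutant that stays at 2C throughout the time course merits follow-up, although its defect could lie upstream of replication proteins. If it replicates like wild type, the proposal has lost its premise.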